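Dear colleague,

Whatever we name a measurement, it counts everything able to produce its signal, and the thing we named gets too much credit.

Think of researchers making harmless virus-like shells, who judge success by how much shell protein they can centrifuge out of culture fluid. A mutant may yield plenty while the electron microscope finds no shells, probably because clumps are shed on bits of membrane.

Or take ANGPTL3, which restrains an enzyme in blood when three copies join. Most of it in serum seems to circulate as inactive lone copies, yet ordinary antibody tests add both kinds together. In each case, the wrong form passes for the right one.

Now to your project.

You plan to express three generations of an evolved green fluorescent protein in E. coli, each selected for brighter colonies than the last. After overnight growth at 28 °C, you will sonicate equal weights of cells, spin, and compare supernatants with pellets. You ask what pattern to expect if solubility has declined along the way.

You too are letting location stand for physical form, which overcounts whenever another form can reach the same place. Your equivalent of the shed clumps and lone copies is aggregated protein, which may be perfectly bright. Sonication can drive it into the supernatant, probably by reducing it to specks that won't settle. All three generations could therefore look soluble, and you would miss the decline.

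Analogy can't supply the remedy, but practitioners report that mild detergent gives a truer answer. Rock unsonicated cells in B-PER, 4 mL per gram, for 15 minutes at room temperature. Spin above 20,000 × g for 10 minutes, bring the pellet to matching volume, and work out the percentage of fluorescence extracted. A real decline should appear as a falling percentage.

Other groups have had mixed outcomes, so please sonicate a portion of each culture too, with mEGFP alongside. If mEGFP comes out fully both ways and your latest generation only with sonication, suspect that it aggregates.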